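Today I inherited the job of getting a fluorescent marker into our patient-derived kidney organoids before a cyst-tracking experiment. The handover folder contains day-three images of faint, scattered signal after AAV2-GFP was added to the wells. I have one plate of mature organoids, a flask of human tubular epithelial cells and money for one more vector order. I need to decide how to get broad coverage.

Most people would first cut the organoids smaller or add more vector. I am tempted too, but both moves assume that AAV2 suits these cells. Even in a flat renal culture, I should expect it to miss roughly nine cells in ten. AAV6 can label almost all of a monolayer and most of an organoid, so my order will be our existing cassette in AAV6. AAV9 would probably be worse than what we have, despite its reputation in animals.

I will run AAV6, AAV2 and no vector on both cultures. After counting a spare well and dissociated siblings, I will dose at 100,000 vector genomes per cell, keeping each organoid whole in its own low-adhesion well. At 72 hours I will image, dissociate and count positive live singlets, setting the gate with the no-vector sample.

The organoid evidence is thin and rests on images, so I cannot promise a percentage. I will reserve some for sections to see whether the cyst linings and cores are labelled. Then I will find the lowest dose that gives enough coverage without injury.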